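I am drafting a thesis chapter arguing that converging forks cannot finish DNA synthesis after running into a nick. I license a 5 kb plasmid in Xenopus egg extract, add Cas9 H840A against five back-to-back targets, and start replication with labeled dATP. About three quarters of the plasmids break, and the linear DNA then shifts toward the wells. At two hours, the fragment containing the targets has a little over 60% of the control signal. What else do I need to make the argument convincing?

You first need to exclude the possibility that your five targets prevent the repair. Your signal is about what unrepaired plasmids would give, but a Cas9 array can hold it there even in competent extract. The enzyme probably stays attached and blocks access, though that mechanism is not proven. The shift toward the wells can occur without completed synthesis, so it settles nothing.

Your claim concerns nicks in general, so make the decisive experiment one without Cas9.

1. Clone six tet operators separated by five Nb.BsmI sites, oriented to nick one strand at 23 bp intervals.
2. Nick the plasmid in a tube, then isolate the open circles from a gel to eliminate the enzyme.
3. Incubate them with Tet repressor for an hour, and supplement the replication extract with it as well. Forks still pass, but ligation is inhibited. Leave repressor out of the no-collapse control.
4. Quantify linear (L) and circular (C) monomers in early, uncut samples. Collapse is f = 2L/(L + C), which rapid repair biases downward. If L is unreadable, take f = 2(1 − C/C₀), where C₀ is the maximum circular signal in the control.
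5. Use phenol–chloroform on the two-hour samples, because the largest repair products are lost on spin columns.
6. Digest and measure the array fragment, including slightly smaller versions that have lost repeats. Normalize it to a control fragment and to the no-collapse reaction.
7. Ask whether it exceeds 1 − f/2 after allowing for replication efficiency.

Expect almost all plasmids to break and synthesis nevertheless to approach the control, although often with deletions. That outcome would overturn the chapter's present argument.

To connect this to your existing data, also run a single Cas9 target, adding the complex for the last ten minutes of licensing. Include a nuclease-dead control, confirm that the guide spares your loading control, and budget about six replicates for the noise. Recalculate the baseline, since 40% collapse, for example, leaves 80% of the signal without any repair.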